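A treatment that interferes with a readout can masquerade as a change in the thing being read. Cells given importazole, a nuclear import inhibitor, can lose a plasmid-encoded protein from cytosol and nucleus alike, possibly through reduced expression. The expected cytosolic build-up never appears, although the drug is working.

Flies offered papaverine in blue-dyed food can likewise look empty after eating it, because the compound makes the colour less visible. The reason is unknown, but the pattern is shared: an expected signal goes missing although the event took place.

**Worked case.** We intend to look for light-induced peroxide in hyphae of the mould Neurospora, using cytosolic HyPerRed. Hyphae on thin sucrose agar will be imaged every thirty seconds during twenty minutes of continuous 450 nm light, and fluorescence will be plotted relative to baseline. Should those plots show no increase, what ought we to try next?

Before strengthening a stimulus, ask whether it also acts on the indicator, since a larger dose would then deepen the interference. Light here stands where the two drugs stood, and HyPerRed is the marker at risk. Turning up the lamp could bleach it faster and reinforce a false verdict of no peroxide. The fly assay can keep its blue dye away from papaverine, but our sensor cannot escape the beam, so its loss must be measured.

In yeast, strong continuous blue light bleaches HyPerRed enough to mask rising peroxide. A shoulder of about two minutes gives way to a decline that steepens with intensity. In Neurospora this remains a suspicion, which hyphae expressing peroxide-insensitive C199S should settle. Image them identically at each intensity, normalise both probes to baseline, and divide the sensor by the control mean at every time point. If peroxide is rising, the sensor should lose less than C199S, and the quotient should exceed 1.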